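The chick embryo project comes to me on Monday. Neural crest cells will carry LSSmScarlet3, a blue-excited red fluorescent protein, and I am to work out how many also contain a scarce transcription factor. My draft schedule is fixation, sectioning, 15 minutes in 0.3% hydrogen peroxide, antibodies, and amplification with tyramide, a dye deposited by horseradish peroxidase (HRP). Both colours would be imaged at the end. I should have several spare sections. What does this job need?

Above all, I need red cells that are still red when I count them. My peroxide step is there to block the tissue's own peroxidase, but the same dose and time extinguish purified LSSmScarlet3 in phosphate-buffered saline (PBS). That result doesn't settle what fixed embryo will do. If it carries over even partly, I will overlook cells, beginning with the faintest.

So my first afternoon goes to two spare sections.

1. I will image both and record the settings.
2. One will get the block, and the other 15 minutes in PBS.
3. I will wash them and image the same cells with those settings.
4. For each section, I will subtract background, divide final intensity by starting intensity, and count the visible cells.

If they hold up equally well, I keep the block and confirm once with the complete stain.

If the blocked section does worse, I will first try dropping the block and using a far-red secondary antibody. That sacrifices amplification, which my scarce target might need. In that event I will pilot tyramide unblocked, including a section with tyramide but no HRP conjugate to expose endogenous background. Tyramide buffer typically holds about 0.0015–0.003% peroxide, so it gets its own before-and-after comparison.

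If background forces me to block, I will image the reporter first and align the stained images to those pictures. An antibody against the reporter is another option, once I have shown that it works after peroxide.

My benchmate, reading this, asks, "Do we actually know why it goes dark?"

No. Adding peroxide is enough to do it, but the mechanism is unresolved, as is whether the signal can return. This protein's good resistance to acid and denaturant doesn't save it. I can choose a protocol without the explanation, so I am running the two spare sections before staining the rest.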